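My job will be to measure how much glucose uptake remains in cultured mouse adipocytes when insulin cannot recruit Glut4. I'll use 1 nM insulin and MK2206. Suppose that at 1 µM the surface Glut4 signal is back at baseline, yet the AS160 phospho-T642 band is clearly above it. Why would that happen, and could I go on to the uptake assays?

MK2206 can fully block recruitment in such cells while sparing some T642 phosphorylation. The reason is unknown. Recruitment might need a threshold level, or the band might include background or AS160 that doesn't govern Glut4. Whichever it is, I can't infer continuing recruitment from a band, and chasing it could overdose my cells. Since outcomes vary by lab, I'll verify both readouts over a dose series. Before crediting Akt, I'll check that resistant Akt2-W80A restores recruitment at my dose. Then I'll measure uptake at the lowest concentration that keeps surface Glut4 at baseline.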